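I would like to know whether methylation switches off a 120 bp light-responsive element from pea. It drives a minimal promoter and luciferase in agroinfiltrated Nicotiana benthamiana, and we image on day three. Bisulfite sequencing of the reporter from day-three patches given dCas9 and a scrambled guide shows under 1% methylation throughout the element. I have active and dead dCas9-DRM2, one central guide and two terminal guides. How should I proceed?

The usual test targets a methyltransferase alone, which can miss a response when the leaf has already methylated the reporter. That case calls for targeted demethylation with TET1. Your element is unmethylated at imaging time, so go ahead with DRM2.

Run each guide separately beside the scrambled guide within leaves. Divide the targeting/scrambled ratio for active DRM2 by that for dead DRM2, and test its log against zero across plants. A quotient below one indicates repression. Before accepting a null, confirm by bisulfite sequencing that methylation rose.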